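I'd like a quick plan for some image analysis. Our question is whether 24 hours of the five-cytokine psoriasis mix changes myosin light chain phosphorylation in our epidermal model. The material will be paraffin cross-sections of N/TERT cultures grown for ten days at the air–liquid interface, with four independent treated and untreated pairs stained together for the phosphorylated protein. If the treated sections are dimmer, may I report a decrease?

Yes. The direction misleads when keratinocyte monolayers stand in for epidermis, because these cytokines raise myosin light chain phosphorylation in monolayers and lower it in reconstructed tissue. Your airlifted cultures are already stratified epidermis, and you are staining the phosphorylated protein itself, so that problem does not arise.

Image both groups with the same settings, subtract background, and average the field intensities within each culture. Compare the four pairs, and report dimmer treated sections as reduced myosin light chain phosphorylation in reconstructed epidermis at 24 hours.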